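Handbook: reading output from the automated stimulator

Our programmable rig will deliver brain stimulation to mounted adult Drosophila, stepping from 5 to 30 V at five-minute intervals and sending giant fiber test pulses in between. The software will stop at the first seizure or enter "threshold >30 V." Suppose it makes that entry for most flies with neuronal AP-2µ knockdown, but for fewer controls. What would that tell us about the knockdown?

Most people would first enter those flies as high thresholds and call the knockdown resistant. That would probably overestimate its threshold. Few of these knockdown flies seize on a 5–30 V ladder, yet most seize on a 20–30 V ladder. The schedule is the likely reason, although that is not established, and automating it removes none of the early trains, time mounted or test pulses.

1. Relabel the entries "no seizure on this program," because that is all the rig observes.
2. Write a second program of 20, 25 and 30 V. Keep the rests and monitoring the same, so that only the starting point changes.
3. Randomly divide fresh knockdown flies and matched controls between the programs within each session. Both need testing because the gap varies by genotype.
4. Compare the fraction seizing by 30 V, since fixed thresholds predict the same fraction on either program.
5. If more seize with the high start, report a schedule-dependent response and remove the ">30 V" values from the threshold table.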